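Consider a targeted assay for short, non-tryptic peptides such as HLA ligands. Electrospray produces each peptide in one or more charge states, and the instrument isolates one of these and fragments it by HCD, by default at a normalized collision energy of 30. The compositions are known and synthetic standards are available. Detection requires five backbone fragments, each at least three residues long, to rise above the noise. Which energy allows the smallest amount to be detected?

Detection fails when the fifth strongest fragment disappears, so its absolute intensity is the quantity to maximize. Energy first creates fragments and then destroys them. Arginine, lysine and histidine hold protons, but when charge exceeds their count, a spare proton likely opens several cleavage sites cheaply. Five fragments can therefore peak together early, and a setting in the twenties can overshoot. The optimum may be near half the default, some ten units below that of the next lower charge. Since this shift varies, locate each precursor's maximum by sweeping its standard from 4 to 42 in two-unit steps.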